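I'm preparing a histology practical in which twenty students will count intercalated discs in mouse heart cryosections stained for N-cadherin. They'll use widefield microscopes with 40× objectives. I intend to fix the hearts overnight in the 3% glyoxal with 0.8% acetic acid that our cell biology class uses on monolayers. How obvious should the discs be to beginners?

You would be reusing a recipe on material it wasn't developed for. Each ingredient has to prove itself again after such a move, because a minor additive can wipe out the advantage for which the recipe was chosen.

In heart, that small dose of acetic acid makes N-cadherin stand out about six times less well against background, for reasons still unexplained. Expect indistinct discs, much as after overnight paraformaldehyde. Your students would probably undercount them and blame their own microscopy.

Make a separate bottle for the hearts, containing just 3% glyoxal in PBS, with neither acetic acid nor ethanol. You need 3.75 mL of 40% glyoxal and 46.25 mL PBS. Perfuse with PBS and then this fixative, immerse overnight at 4°C, and cryoprotect in sucrose as usual. Stain one slide from that batch and check it on a classroom microscope before cutting the full set.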